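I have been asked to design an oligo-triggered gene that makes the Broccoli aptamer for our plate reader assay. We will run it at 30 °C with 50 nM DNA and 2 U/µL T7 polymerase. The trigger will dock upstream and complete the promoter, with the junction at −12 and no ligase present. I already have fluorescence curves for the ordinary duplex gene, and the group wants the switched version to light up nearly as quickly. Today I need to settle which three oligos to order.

The usual instinct is to leave the template strand whole because the enzyme reads it, but that puts the nick in the non-template strand, where it slows transcription most. At −12, I would expect that layout to give around half the early slope. A template nick should stay close to our duplex gene.

My long oligo will therefore be the non-template strand, running from the docking arm through the promoter to the end of Broccoli. The second will be its complement over Broccoli and the promoter, stopping with its 3′ end at −12. The trigger will provide the rest of the template-side promoter and bind stably to the arm. I need at least 50 nM of it.

I cannot assume that this nick is free of cost, since the evidence is indirect and covers few designs. I will also order the opposite arrangement and run both alongside the duplex and wells without trigger, all from one enzyme batch. I will judge them by early slopes, because by morning a saturated signal could make both switches look equally good.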